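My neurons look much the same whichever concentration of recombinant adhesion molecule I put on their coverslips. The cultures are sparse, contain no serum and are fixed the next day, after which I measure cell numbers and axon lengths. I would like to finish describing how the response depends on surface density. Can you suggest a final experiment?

The usual move is to coat more heavily, but glass already supports enough growth to obscure an active molecule, apparently through proteins the cells release. Remove that background first. Take gold nanodot arrays with spacings from about 30 to 140 nm and cover the intervening glass with polyethylene glycol (PEG). Orient your ectodomain on the dots using a membrane-proximal His tag and nickel-loaded thiol-nitrilotriacetic acid. Then compare responses across spacings. Not every lab sees masking, so test bare glass alongside, and confirm that PEG alone retains essentially no cells.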